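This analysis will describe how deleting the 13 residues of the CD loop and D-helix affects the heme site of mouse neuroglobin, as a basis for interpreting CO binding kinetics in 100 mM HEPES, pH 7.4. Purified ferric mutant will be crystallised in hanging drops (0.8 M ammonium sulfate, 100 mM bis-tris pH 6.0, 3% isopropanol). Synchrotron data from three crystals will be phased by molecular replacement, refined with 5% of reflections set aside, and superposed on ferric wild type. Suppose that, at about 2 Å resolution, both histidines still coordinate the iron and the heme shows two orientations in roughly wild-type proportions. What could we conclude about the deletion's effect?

I start with what routine synchrotron refinement assumes. It works best on proteins whose chemistry is little changed by a dataset's worth of X-rays, and a ferric heme protein lacks that property. Radiation-generated electrons reduce the iron at doses far below those that spoil diffraction, so all three crystals, and possibly the wild-type reference, could be substantially ferrous without the free R factor showing it.

Could that create the result? Reduction would have to supply a missing histidine ligand or redistribute the heme orientations. Assuming cryogenic collection, the heme cannot leave and reinsert, and a substantial movement of the E helix is unlikely. Wild-type neuroglobin is also bis-histidine in both oxidation states, with bond-length differences too small to interpret at 2 Å. Reduction therefore affects how I label the structure much more than what I see.

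I also wonder whether the lattice, at pH 6.0, selects a closed form from a mixed solution population. A minor five-coordinate fraction could be missed, but wholesale conversion seems unlikely, and a visible spectrum in the HEPES buffer would readily check it.

I would conclude that the deleted segment is not required for bis-histidine coordination and does not grossly alter the heme's orientation preference, allowing roughly ten percentage points of uncertainty in occupancy. I would describe the crystals as grown ferric and probably photoreduced. This is a sound structural basis for the kinetics, but it does not predict unchanged CO binding, which depends on how quickly the distal histidine leaves and rebinds the ferrous iron.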